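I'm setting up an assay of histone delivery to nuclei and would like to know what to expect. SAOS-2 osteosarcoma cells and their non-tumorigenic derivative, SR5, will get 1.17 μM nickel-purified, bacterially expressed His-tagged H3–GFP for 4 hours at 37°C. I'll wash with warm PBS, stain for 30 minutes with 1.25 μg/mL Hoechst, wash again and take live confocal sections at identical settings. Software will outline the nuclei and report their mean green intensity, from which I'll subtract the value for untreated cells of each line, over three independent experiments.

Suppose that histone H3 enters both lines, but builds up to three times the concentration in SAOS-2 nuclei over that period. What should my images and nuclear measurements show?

An H3–GFP molecule spends four hours meeting the cell surface, entering and, by the stated assumption, accumulating in the nucleus. There its basic histone portion should bind DNA and chromatin, while the near-neutral pH keeps GFP fluorescent. The question is whether anything changes this before imaging.

The first wash removes the outside supply, so the Hoechst step acts as a chase of a little over 30 minutes. Nuclear protein could leave or be degraded during that time. To reduce a threefold difference even to twofold, however, SAOS-2 would have to lose a third of its signal while SR5 lost none. That is unlikely for a chromatin-binding protein that has accumulated over hours. Brief warm washes and this modest Hoechst dose should neither strip it from chromatin nor permeabilize the cells, especially if staining is done in medium.

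A molecule still on the surface or in an endosome could add stray light to a nuclear outline. Because the cells remain alive and unfixed, it has little opportunity to relocate artificially, and confocal sections through the middle of the nucleus exclude most of that light.

GFP might also enter independently of H3. Ordinary GFP, however, crosses membranes poorly, and the little taken up with fluid mostly ends in acidic compartments, where it dims. It would need to reach nuclei in amounts comparable to the histone fusion to distort the result, which is improbable. Equimolar His-tagged GFP would document this.

The images should therefore show green fluorescence within the Hoechst outlines in both lines, clearly brighter in SAOS-2, possibly with cytoplasmic puncta and surface staining. With the detector unsaturated, the background-subtracted mean nuclear intensity should be about three times higher in SAOS-2 than in SR5. Mean intensity tracks concentration, so differences in nuclear size need no correction.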